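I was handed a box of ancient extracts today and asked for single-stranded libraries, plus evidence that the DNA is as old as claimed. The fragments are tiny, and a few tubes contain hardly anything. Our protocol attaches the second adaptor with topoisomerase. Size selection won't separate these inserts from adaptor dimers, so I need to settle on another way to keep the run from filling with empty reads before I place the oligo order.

Ordinarily I would put a uracil in the first adaptor and destroy dimers with UDG and APE 1, but that also attacks the deaminated cytosines I'm supposed to demonstrate. Would copying first save them? I can't count on it. The second adaptor goes onto the original strand, and the copy isn't complete until fill-in, after the enzymes have acted. I could lose essentially all the 3′ C-to-T rise and still see reassuring yields, insert sizes, mapping rates and 5′ damage.

My main decision, then, is to skip both enzymes and have a dSpacer replace the uracil near the adaptor's 5′ end. I'll order it short, 5′-phosphorylated and HPLC-purified. Purity is worth paying for, probably because topoisomerase turns unphosphorylated contaminants into dimers.

At the bench, I'll ligate that adaptor and copy with Taq so that uracils get read. Next I'll attach the second adaptor and purify. Once everything is in the PCR mix, I'll fill the nick at 72°C for five minutes, and only then denature. The amplifying polymerase must tolerate uracil too.

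It isn't clear why dSpacer should work without APE 1, so I want a blank to confirm that it does. Those nearly empty tubes worry me as well, since digestion is the better dimer remedy at very low input. I'll run a dilution series to find where dimers appear before committing them.

Then I'll sequence shallowly and plot substitutions from each end on its own. I should see C-to-T rising at both. I shouldn't expect 3′ G-to-A, since these aren't double-stranded libraries.

The evidence for the signal loss covers little material and a single protocol, and the sparing of the 5′ end is unexplained. A workflow that gives the copy both adaptors before digestion might be safe, but I'd compare treated and untreated aliquots of one extract before trusting it.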